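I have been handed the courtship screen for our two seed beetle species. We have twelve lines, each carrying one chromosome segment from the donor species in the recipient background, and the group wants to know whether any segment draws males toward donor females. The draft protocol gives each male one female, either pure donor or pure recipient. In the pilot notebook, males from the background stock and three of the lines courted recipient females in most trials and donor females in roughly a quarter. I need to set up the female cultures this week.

Could a change in preference show up with these females? When males reject the donor outright, one segment may shift their preference and still leave donor courtship at zero. In that case I would need an intermediate target, such as F1 hybrid females. Our males already court donor females about a quarter of the time, though, so that target is disfavored but measurable. Breeding hybrids is unnecessary. I will culture the two pure species as drafted, split each line's males evenly between them, and compare the two courtship fractions within each line.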